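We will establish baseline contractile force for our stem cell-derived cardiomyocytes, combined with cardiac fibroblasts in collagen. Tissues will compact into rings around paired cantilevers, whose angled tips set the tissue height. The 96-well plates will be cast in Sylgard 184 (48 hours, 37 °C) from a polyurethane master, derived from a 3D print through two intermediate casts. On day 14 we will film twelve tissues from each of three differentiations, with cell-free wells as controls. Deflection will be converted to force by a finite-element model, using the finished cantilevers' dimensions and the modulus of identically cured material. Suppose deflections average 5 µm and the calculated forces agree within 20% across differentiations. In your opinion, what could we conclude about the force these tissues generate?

A cantilever reports the net load on it, whichever cells supply that load. Fibroblasts compacting collagen would bend it even if no cardiomyocyte contracted, and cell-free wells would not reproduce this. That pull, however, is essentially constant over a few seconds of film. Without working cardiomyocytes, the recording would show a steady offset and no beats. Measuring from relaxation to peak contraction therefore isolates active twitch force, whereas measuring from the unloaded position also includes resting tension. A 5 µm movement is readily tracked with ordinary microscopy, and the cell-free wells reveal vibration and drift.

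The conversion to force could carry an error shared by all three differentiations. Printed resins and some polyurethanes inhibit platinum-cured silicone, which could leave thin cantilevers softer than a bulk test piece. Here the intermediate casts keep the print well away from the final silicone, and inhibition severe enough to alter stiffness substantially would usually show as tackiness or poor demoulding. Further curing during culture may stiffen the material somewhat, but that is more likely to be a modest scale error than a severalfold one.

Loading height also matters, since stiffness varies roughly with the inverse cube of the distance from the base. A 10% height error would give roughly a 30% force error. The angled tips fix that position, however, and the model uses the finished dimensions, so the main geometric uncertainties are already addressed.

Taking the 5 µm as the excursion during each beat, the result supports a reproducible day-14 baseline twitch force, equal to the modelled stiffness multiplied by that deflection and consistent within 20% across these differentiations. Its absolute accuracy is that of the stiffness calibration. It describes the whole cardiomyocyte and fibroblast tissue at this load and beating rate, with any resting tension reported separately.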